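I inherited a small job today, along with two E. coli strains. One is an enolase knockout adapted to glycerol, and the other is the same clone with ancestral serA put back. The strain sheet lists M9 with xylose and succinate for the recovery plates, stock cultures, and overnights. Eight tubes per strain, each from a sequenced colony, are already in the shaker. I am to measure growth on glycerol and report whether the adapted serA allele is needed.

The routine is to grow cells in their maintenance medium, wash them, and move them to the test substrate. Its weakness appears when that medium already includes the test substrate. In glycerol plus succinate, a fresh serA mutant could gain ground overnight, and I might mistake its descendants for revertants that never needed the adapted allele.

Does that apply to my tubes? According to the sheet, these cells have grown on xylose and succinate ever since construction. Glycerol has not been there to reward such a mutant. I have no reason to rebuild the strain or hunt for another medium, so I will use the cultures in the shaker.

Tomorrow I will give them three washes in carbon-free M9, at 6,000 × g for three minutes each, and dilute them to OD600 0.01 in M9 with 20 mM glycerol. Parallel wells get succinate as a viability control. I will collect at least five days of readings, keep the curves separate, and sequence serA from any revertant that grows unaided. If only the adapted clone manages without succinate, I will report that the data support a requirement.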